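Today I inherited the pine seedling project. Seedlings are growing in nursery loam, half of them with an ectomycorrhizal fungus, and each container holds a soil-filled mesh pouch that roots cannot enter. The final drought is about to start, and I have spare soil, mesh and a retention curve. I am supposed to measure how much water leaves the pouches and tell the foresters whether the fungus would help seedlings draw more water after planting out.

My concern is that planting sites contain no mesh. In drying loam, mesh can behave like a partial air gap even with soil packed against both faces. If hyphae bridge it, subtracting treatments credits them with water that would have moved anyway. Above all, I need baselines with and without mesh.

1. I will pack replicate fungus-free cores, 5 cm tall, at the containers' bulk density, giving half a horizontal mesh at mid-height.
2. I will saturate them, set tensiometers 1.25 cm above and below mid-height, and let the tops evaporate, logging potentials and weighing twice daily.
3. I will compare potential differences across the containers' moisture range, flagging extrapolation beyond the sensors' limits. A larger difference with mesh at similar flux indicates a barrier, which retention curves alone can miss. Conductivity is K = q/(Δh/Δz − 1), where q is half the evaporated volume per area and time, Δh is lower minus upper matric head, and Δz is sensor spacing in matching units.
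4. At harvest, I will measure moisture inside and outside every pouch, since colonized containers may be drier overall.
5. I will convert outside moisture to potential, treat that as the upper reading, and convert the corresponding lower readings, with and without mesh, back into water contents.
6. I will compare both treatments with both predictions, allowing for replicate uncertainty, distance and drying rate.

Controls should match the mesh prediction. If colonized pouches match the no-mesh prediction, bridging is explanation enough, and only further drying suggests added benefit.

Mesh can also hide benefits from altered soil structure, so the raw difference is no strict ceiling. I will measure retention and conductivity in intact colonized and control cores without mesh, comparing at equal water content and equal potential.

The evidence is thin, and bridging is inferred, so my own cores must decide. If mesh has no effect across our drying range, I need no correction. Without calibration, I can only report a result specific to these containers.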